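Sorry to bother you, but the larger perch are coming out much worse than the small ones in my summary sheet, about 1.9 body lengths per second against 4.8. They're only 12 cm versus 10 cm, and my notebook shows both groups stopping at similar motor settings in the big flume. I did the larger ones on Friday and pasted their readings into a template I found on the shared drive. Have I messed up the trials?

Your trials are probably fine, and the template is the likely culprit. Similar motor settings in the same flume should mean similar water speeds. Your small perch reached 48 cm/s, which would be about 4.0 body lengths per second for a 12 cm fish. The sheet's 1.9 is therefore out by a factor of about 2.1.

The quickest test is to paste one small fish's raw readings into a copy of the template. If its result drops by about half, the problem is in the sheet. Then click through the formulas and check these:

1. The conversion from motor setting to water speed may belong to another flume, which is my best bet. If Friday's speeds show as about 23 cm/s, replace it with the big flume's current calibration.
2. The formula may be using someone else's fish length. If the speeds are near 48 cm/s, look for a leftover value of about 25 cm, which would give your 1.9, and point each row to its own fish.
3. Your readings may have landed in the wrong columns, or the template may assume different units, speed increments or step durations. Match each to your notebook, watching for minutes versus seconds.

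If the template is hard to follow, work out one fish by hand. For critical swimming speed, convert the settings to cm/s, take the last completed speed, add the increment times the fraction of the final step swum, and divide by length. If that gives about 4, put all of Friday's readings through the sheet you used for the small fish, after confirming its calibration. There's no need to repeat the swims.

Expect a modest gap to remain, around 4.0 against 4.8, because the same water speed is fewer body lengths per second for a longer fish. Reporting cm/s alongside will make that clear.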